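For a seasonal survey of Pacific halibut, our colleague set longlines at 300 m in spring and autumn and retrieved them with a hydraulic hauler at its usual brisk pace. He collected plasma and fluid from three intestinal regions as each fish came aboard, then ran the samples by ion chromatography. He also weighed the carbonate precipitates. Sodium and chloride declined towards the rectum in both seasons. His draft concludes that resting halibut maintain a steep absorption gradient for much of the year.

The conclusion goes beyond these samples. A hauler drags fish upward much as a reel does, and even a few minutes of this can apparently drive seawater into the intestine. Anterior Na⁺, Cl⁻ and osmolality go up while Mg²⁺ goes down. Chromatography measures the resulting mixture faithfully, and using the same gear twice would repeat the distortion.

For now, he should call the ion concentrations post-capture values and remove the claim about resting absorption. The precipitate masses can probably stand, as they seem little affected by capture.

On the next trip, provided the fish survive hauling well, he should move most into aerated tanks at bottom temperature and sample the remainder aboard for comparison. Since no minimum holding time is established, he should sample the captives over several weeks until the chemistry stops changing. Each needs at least four days without feeding or handling beforehand, and gut contents should be recorded in both groups.

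A repeated-measures test of the group-by-region interaction will show whether the gradient changes with recovery. The recovered animals supply the resting estimate, although holding also removes the pressure of depth.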